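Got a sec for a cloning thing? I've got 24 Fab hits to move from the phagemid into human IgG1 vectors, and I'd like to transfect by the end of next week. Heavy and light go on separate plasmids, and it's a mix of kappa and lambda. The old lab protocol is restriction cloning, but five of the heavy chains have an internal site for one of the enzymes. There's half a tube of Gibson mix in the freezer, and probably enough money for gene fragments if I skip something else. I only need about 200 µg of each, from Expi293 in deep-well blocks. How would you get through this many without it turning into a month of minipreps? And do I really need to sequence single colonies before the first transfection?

I'd PCR the variable regions and Gibson all 48, which sidesteps the internal sites. You can transfect from pooled transformants without sequencing colonies, provided vector background is low.

1. Today, order framework primers with 25 bp vector overlaps. Check your hits for amber stops, which need correcting for Expi293.
2. On Monday, digest and gel purify the heavy, kappa and lambda vectors. Amplify from 1 ng of phagemid for 22 to 25 cycles with a proofreading polymerase, then DpnI treat and clean up.
3. On Tuesday, assemble 20 ng of vector with threefold molar insert in 4 µL at 50°C for 30 minutes. You'll need about 110 µL of 2× mix, so check your tube now. Transform, plate a tenth and grow the rest in selective broth.
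4. On Wednesday, miniprep pools giving at least twenty times the vector-only colony count, and send them for Sanger sequencing. Otherwise, pick two colonies.
5. By Friday, transfect duplicate 2.5 mL cultures in 24-well blocks with 1 µg/mL DNA at 1:2 heavy to light. Harvesting on day five or six should give 200 µg for most.

Save gene fragments for failed PCRs and amber repairs. Keep the plates so you can sequence single colonies of the winners, and retry any poor expressers from verified DNA before dropping them.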